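Can two samples be tested at the same moment and still be compared unfairly? Slices of rat brain take hours after cutting to develop the ability to weaken their synapses under slow stimulation. Aged slices take longer, possibly because of changes in resting calcium. At four hours they look deficient, yet by six they have nearly caught up.

The general point is that one reading cannot separate a low ceiling from a slow climb.

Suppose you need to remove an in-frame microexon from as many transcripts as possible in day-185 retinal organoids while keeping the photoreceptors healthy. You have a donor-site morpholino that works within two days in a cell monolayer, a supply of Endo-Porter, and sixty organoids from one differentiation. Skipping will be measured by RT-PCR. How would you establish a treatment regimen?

Your only guide to timing is a fast responder. Adopt its deadline, and whatever lags behind will be scored as unable to respond.

| Brain slices | Your experiment |
|---|---|
| Younger adult tissue | Monolayer |
| Aged tissue | Mature organoid |
| Test at four hours | Harvest at two days |
| Apparent deficit | Apparently inadequate dose |

You would underestimate the oligo and probably add more. Yet skipping in mature retinal organoids can accumulate over weeks. Limited evidence suggests about a third of transcripts at week four from one 10 µM dose, and over half from weekly doses, whereas concentrations from 25 µM become increasingly toxic.

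Start at 10 µM, checking lactate dehydrogenase release. Run single and weekly dosing beside age-matched control oligos, and sample weekly for at least four weeks. Unlike the slices, your organoids have no known plateau. If skipping falls short, add time or doses before raising the concentration.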